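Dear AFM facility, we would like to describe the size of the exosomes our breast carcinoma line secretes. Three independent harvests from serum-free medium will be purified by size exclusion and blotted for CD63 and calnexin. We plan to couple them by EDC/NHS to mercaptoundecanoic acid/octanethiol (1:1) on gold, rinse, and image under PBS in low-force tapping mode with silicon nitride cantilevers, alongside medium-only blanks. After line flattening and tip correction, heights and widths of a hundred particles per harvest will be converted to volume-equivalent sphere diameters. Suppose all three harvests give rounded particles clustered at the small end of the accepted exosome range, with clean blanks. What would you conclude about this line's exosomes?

What reaches the final histogram is a particle that survived purification, arrived at the gold, coupled, stayed through rinsing and still looked round under the tip. I need to ask whether those steps treat all sizes equally.

Several obvious worries are reasonably covered. Serum-free medium and clean blanks make medium-derived particles unlikely. Imaging in PBS avoids drying collapse, tip correction addresses lateral broadening, and volume-equivalent diameters largely allow for flattening, provided the vesicles keep their contents. CD63 with absent calnexin would support vesicle enrichment, although it would not identify each imaged particle or prove endosomal origin.

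The surface is my main concern. Small vesicles diffuse to it faster, so they can be overrepresented during a limited coupling period. Larger ones experience more drag during rinsing and may spread, leak or rupture on a reactive layer that also exposes hydrophobic octanethiol. Ruptured vesicles could become flat membrane patches that are ignored or removed during line flattening, or could reseal as smaller objects. Rounded survivors therefore do not show that the starting population was preserved, and a volume calculation cannot restore lost material.

Agreement across three harvests does not settle this, because each passes through the same selection. Nor do the blanks, which contain no vesicles to lose. The line might really secrete small exosomes, but a broader population could produce the same images.

I would conclude only that the particles retained on this surface from the CD63-positive preparation are reproducibly small. Before attributing that size to the line, I would add one check: size an uncoupled aliquot of the same fractions by cryo-electron microscopy, which shows membranes and avoids the small-particle blind spot of optical tracking. Agreement would support the broader description, while a larger population would point to losses or shrinkage on the gold. I am fairly confident the risk of underestimation is real, but unsure of its size.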